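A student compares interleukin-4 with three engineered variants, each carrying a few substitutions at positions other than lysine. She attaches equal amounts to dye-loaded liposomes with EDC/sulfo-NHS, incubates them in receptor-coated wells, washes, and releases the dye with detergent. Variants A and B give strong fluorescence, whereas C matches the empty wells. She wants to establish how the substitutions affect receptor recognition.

She should repeat the comparison with all four proteins attached through the same terminal tag.

**Question 1. Why is her identical protocol insufficient?**

Having the same lysines does not mean using them equally. Other residues probably affect their reactivity and the protein's approach to the membrane. C could be functional yet sparsely attached or facing the wrong way, and adding more protein need not help. This mechanism is inferred from limited evidence.

**Question 2. How should she set up the repeat?**

She places an Avi-tag away from the receptor-binding face, biotinylates with BirA, removes unreacted biotin and verifies labeling by a neutravidin gel shift. She divides one neutravidin-liposome preparation among the proteins and titrates each, beginning near 1–4 nM with 1 µM lipid. She compares equal molar loadings that do not pass the peak, including blocker-only controls.

**Question 3. What would justify a conclusion about C?**

Restored signal would implicate the original attachment. Continued silence despite verified loading would support a real defect, which SPR with uncoupled C could confirm.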